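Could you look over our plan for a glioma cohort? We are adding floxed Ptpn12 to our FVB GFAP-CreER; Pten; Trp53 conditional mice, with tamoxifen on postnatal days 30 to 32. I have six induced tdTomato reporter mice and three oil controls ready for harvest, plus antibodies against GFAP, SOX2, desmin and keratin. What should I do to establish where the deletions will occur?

The usual survey uses expected GFAP lineages, as yours does, and so cannot identify endothelium. This driver may recombine in a few skin endothelial cells, which can stay silent after Pten/Trp53 loss yet give nearly all triple mutants angiosarcoma. Add CD31 throughout, prioritizing head, paw and perianal skin. Pick out vessels first, then confirm by confocal imaging whether tomato lies within their lining. Count about 3,000 endothelial cells per site across your induced mice, and compare with the oil controls. Lines may differ, but if yours labels vessels, monitor the cohort for dark skin lesions.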